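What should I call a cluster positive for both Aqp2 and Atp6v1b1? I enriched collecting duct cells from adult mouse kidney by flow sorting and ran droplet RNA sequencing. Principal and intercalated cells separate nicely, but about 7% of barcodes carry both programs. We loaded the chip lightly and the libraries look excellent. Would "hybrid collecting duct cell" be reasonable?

Such barcodes can arise when adjacent cells never come apart. Light loading cannot prevent that, and even sorted epithelia can have estimated doublet rates near 30%.

Within each sample, calculate mean normalized profiles for principal and intercalated cells, then average the two. Does your cluster match this artificial pair better than either parent, with a correlation of at least 0.99 as a working cutoff? If it also has higher counts than both, lacks unique markers, and collects DoubletFinder calls at 20% expected, report putative doublets. Otherwise, keep it and confirm by staining before naming it.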